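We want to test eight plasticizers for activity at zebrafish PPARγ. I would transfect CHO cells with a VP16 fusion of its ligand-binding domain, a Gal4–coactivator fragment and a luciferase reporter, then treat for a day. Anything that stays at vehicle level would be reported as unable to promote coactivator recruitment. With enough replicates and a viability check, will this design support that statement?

Not by itself. PPARγ partners with RXR, and your design relies on whatever RXR the cells happen to make. That can matter even when Gal4 does the DNA binding. With FXR, another RXR partner, the ligand-binding domain in HeLa cells shows no apparent PGC-1α recruitment even with a potent agonist until RXR is cotransfected. Your receptor and cells may behave differently, so check, because replicates and viability readings won't expose this kind of false negative.

On a single plate, run vehicle, a strong agonist and a weaker one, both known to act on the fish receptor, with and without an RXR plasmid. The RXR should carry neither Gal4 nor VP16. Balance total DNA with empty vector, include wells with empty VP16 plus RXR, and examine baselines as well as fold changes.

If the responses are similar either way, use your original mix. If a PPARγ-dependent response shows up only with RXR, titrate to the lowest effective amount, test all eight plasticizers at that amount, and report recruitment in the presence of RXR.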